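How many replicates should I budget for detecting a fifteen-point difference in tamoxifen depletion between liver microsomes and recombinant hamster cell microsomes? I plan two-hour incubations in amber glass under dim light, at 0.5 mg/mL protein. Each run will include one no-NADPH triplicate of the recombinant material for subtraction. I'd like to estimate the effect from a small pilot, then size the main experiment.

People will mention tamoxifen's light sensitivity, but amber glass and dim light deal with that. Before counting tubes, notice that you're comparing two materials through a total that several processes feed. If an unwanted contribution differs between them, replication just measures the bias more precisely.

Assays of bacterial protein injection have this weakness. They count protein shielded from an external protease, including that in engulfed bacteria, so a cell line's greater uptake may pass for greater injection however often the blot is repeated.

Your unwanted contribution is drug lost without metabolism. Liver microsomes can lose far more than hamster cell microsomes, for reasons still unknown. Your pilot would probably show a handsome liver effect and persuade you that few replicates are needed.

The background gap can reach tens of percentage points despite glass and matched protein, which exceeds the difference you want. It could be the whole apparent turnover, so this pilot can't provide even a planning estimate. Redesign it with both preparations incubated with and without NADPH, plus time-zero samples and a microsome-free blank. Calculate depletion within each preparation, repeat on separate days, and base your replicate number on the scatter of those differences. If scatter or background rivals depletion, size the experiment around metabolite formation instead.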